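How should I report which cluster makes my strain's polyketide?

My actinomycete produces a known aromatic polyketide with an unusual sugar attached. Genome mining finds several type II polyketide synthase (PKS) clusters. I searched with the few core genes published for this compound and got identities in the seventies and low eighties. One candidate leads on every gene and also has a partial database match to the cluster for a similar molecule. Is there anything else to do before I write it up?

Find the sugar genes before naming a cluster. Core genes are shared by pathways with different products, so moderate identity says more about descent than final structure. Your references may also be only putatively assigned. The real producer can lose on every gene and have database hits to quite different compounds.

Start by listing the enzymes needed for your molecule's distinctive features, and run characterized examples against the whole genome with tblastn. For forosamine, for instance, use SpnO, SpnN, SpnQ, SpnR and SpnS. Look for a complete set in one place with a glycosyltransferase nearby, and discount weak, isolated hits.

The next decision matters most. **If a lower-scoring cluster has that set and a complete minimal PKS, first hypothesize that it makes the whole molecule.** It is tempting to say that your favorite builds the backbone while the other supplies the sugar. But the other already has its own ketosynthase, chain length factor and acyl carrier protein. Propose cooperation only if a necessary function is absent or experiments force you to. A weaker score is no virtue in itself, and if the candidates share the tailoring genes and nothing else separates them, write "unresolved."

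Then test the hypothesis:

1. Measure transcripts or proteins from all candidates in producing and nonproducing cultures. For silent clusters, overexpress SARP activators in several media with empty-vector controls.
2. Disrupt the ketosynthase or chain length factor of whichever follows production. Look for product loss and rescue by complementation.
3. Move the full cluster into another host, with and without the activator. An empty extract may just mean that it stayed silent.

Also monitor mycothiol-derived N-acetylcysteine adducts (parent plus 163.03 Da, or 161.01 Da after oxidation). Leave them off your enzyme list, since their genes can lie elsewhere.

This advice rests on little evidence and other labs report mixed outcomes, so verify it with the knockout in your own strain.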